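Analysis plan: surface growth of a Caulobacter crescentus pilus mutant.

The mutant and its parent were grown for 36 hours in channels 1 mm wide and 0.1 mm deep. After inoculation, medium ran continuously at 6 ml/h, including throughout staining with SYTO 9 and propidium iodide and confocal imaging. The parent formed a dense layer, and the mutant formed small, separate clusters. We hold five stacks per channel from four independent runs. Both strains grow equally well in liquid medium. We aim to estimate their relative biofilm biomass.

Sparse clusters can mislead when growth flow produces only about a millipascal of shear. Unattached cells then linger and are measured as biofilm, and an identical flush of all channels is needed before imaging.

Here, wall shear stress is approximately 6μQ/(wh²). With a viscosity of 0.001 Pa·s, a flow of 1.7 × 10⁻⁹ m³/s, a width of 0.001 m and a depth of 0.0001 m, it comes to about 1 Pa. That is a thousand times higher, and it was maintained during imaging. Merely settled cells would already have been swept away, so we will analyse the existing stacks without an additional flush.

We will apply one thresholding procedure to both strains and calculate biovolume per unit area. Fields will be averaged within each channel, and independent runs will serve as replicates. We will report the geometric mean of the mutant-to-parent ratios with a 95% confidence interval, alongside each strain's membrane-damaged fraction. A ratio clearly below one, with viable clusters, will be read as reduced biofilm formation at this shear.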